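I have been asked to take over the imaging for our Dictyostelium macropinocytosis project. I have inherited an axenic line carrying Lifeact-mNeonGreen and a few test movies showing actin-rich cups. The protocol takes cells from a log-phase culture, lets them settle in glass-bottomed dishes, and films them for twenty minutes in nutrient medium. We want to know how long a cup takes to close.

Does the construct need changing? The mNeonGreen comes last, leaving its C-terminus free, and that arrangement can lose most of its brightness once cells develop into slugs. Reports vary, so for slug work I would check it against mNeonGreen-Lifeact and an Achilles fusion.

These cells, though, are fed and growing throughout the recording. Either Lifeact orientation works at that stage, so I will keep the line. I will confirm the usual cortical labeling, film as planned, and time each cup from its first appearance to closure.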